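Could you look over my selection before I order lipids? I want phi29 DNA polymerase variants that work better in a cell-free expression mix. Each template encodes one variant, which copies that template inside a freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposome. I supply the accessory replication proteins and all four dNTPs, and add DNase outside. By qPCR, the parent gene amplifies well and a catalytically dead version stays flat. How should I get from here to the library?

Most people would keep the membrane that already works and dilute the DNA, and that is the right choice for you.

I would advise differently if your enzyme made a nucleotide needed for replication. Despite their charge, such products can apparently escape and feed inactive neighbors, which calls for about 30 mol% cholesterol and a test mixing separately prepared populations. But you give every liposome all four dNTPs. What distinguishes a winner is the polymerase itself, a large protein that stays with its gene.

Order your usual lipids and combine DOPC, DOPE, DOPG and cardiolipin at 50/36/12/2 mol%. Premix parent and dead templates 1:1, then encapsulate them at an average below one copy per liposome. Loading deserves the most care, because a good polymerase will also copy a dead gene sharing its compartment.

Using specific primers, calculate each template's amplification as E^(Ct_start − Ct_end), where E is the amplification factor per cycle. Divide the parent's value by the dead version's to get enrichment. If it is weak, lower the DNA concentration. Once it is reproducible, take the library through several rounds.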